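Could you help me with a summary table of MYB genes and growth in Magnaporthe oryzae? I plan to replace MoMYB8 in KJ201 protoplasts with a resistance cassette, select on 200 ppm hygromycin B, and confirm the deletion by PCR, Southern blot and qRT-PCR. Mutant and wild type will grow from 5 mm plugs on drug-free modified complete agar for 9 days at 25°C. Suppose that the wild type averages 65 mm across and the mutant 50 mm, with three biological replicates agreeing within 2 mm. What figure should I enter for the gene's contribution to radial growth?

The 5 mm plug contributes to colony diameter without being new growth, so it should be subtracted first. The wild type then gains 60 mm and the mutant 45 mm, corresponding to average radial rates of about 3.3 and 2.5 mm per day. The 15 mm gap far exceeds the replicate spread, and drug-free agar removes any direct effect of hygromycin.

The remaining question is attribution. Protoplasting and transformation can introduce unrelated changes, which replicate cultures of one transformant would all share. A Southern blot probed for the cassette can exclude extra insertions, but not point mutations. To overturn the result, however, such a change would have to cause much of a substantial, stable growth defect. That happens occasionally, but most transformants grow normally, and nothing here suggests an abnormal background. Loss of MoMYB8 is the likelier cause, and complementation or a second independent deletion would confirm it.

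The table entry should be a 25% reduction in radial growth on deletion of MoMYB8, calculated as (60 − 45)/60. A footnote should specify plug-corrected growth on modified complete agar after 9 days at 25°C, since uncorrected diameters give 23%.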